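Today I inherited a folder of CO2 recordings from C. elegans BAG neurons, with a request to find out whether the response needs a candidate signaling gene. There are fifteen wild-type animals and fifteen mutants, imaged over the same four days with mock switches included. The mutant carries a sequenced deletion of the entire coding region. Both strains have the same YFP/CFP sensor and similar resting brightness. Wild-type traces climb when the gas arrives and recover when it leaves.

My first question is whether this mutant can tell me about requirement. That becomes doubtful when the lesion is regulatory, because a promoter deletion can spoil a behavior while leaving some function in the cell being imaged. With an allele like tax-2(p694), I would want a true null recorded beside it. Here the whole coding region is gone, so BAG has no copy to express. I already have the null, and the ordinary comparison is the right one.

The strains are similarly bright, so the existing exposures will serve, and there is a single rise to measure. For each animal I will average YFP/CFP just before the gas arrives to get R0, average over a fixed window around the wild-type maximum to get Rf, and calculate (Rf − R0)/R0. Then I will compare genotypes with animals as replicates, checking the mock switches for artifacts.

A lost response would support a requirement for the gene, while anything remaining can occur without it. I can start the analysis this afternoon with the files I have.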